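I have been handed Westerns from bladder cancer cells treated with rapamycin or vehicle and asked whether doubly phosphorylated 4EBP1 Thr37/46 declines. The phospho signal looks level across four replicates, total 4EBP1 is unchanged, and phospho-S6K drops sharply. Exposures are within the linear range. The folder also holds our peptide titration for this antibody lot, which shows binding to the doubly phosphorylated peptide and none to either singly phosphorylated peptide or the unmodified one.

I should use ordinary densitometry and take the result at face value. A level band can mislead when an antibody accepts both single and double phosphorylation, because molecules losing one phosphate remain visible. Our titration rules that out: with this lot, losing either phosphate removes the signal. Separating the forms by mass is unnecessary for this question. I will normalise to total 4EBP1, calculate treated/vehicle ratios with a confidence interval and, if the numbers match appearances, report no detectable decline in the double form at this dose and time.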